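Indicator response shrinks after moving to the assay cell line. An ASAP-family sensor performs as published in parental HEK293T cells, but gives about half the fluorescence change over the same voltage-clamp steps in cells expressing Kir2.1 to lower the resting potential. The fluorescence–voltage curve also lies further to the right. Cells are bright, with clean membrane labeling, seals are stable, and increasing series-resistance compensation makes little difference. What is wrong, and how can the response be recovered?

The likeliest cause is Kir2.1 itself. It can shrink ASAP responses and shift their midpoints positive without conducting, probably by packing against the voltage-sensing domain. Background fluorescence would not shift the midpoint, and the compensation result argues against series resistance.

To confirm, transfect one sequenced sensor preparation into parental cells alone, with Kir2.1, and with nonconducting Kir2.1-V302M. Hold all at −70 mV, step from −120 to +80 mV, and plot against absolute voltage with F0 at −120 mV. Use identical solutions and junction potential corrections, and check pipette drift afterward. Suppression by both channels points to interference with the sensor. If all behave normally, sequence the sensor in the assay line and rederive the line.

You can also add 100 to 300 µM barium to block Kir2.1. Immediate recovery implicates a residual clamp error (2 nA across 5 MΩ uncompensated costs 10 mV), so use lower-resistance pipettes or cells with less Kir2.1.

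To recover from interference, try Kir2.2 instead, titrating its DNA against resting potential and rechecking the curve. If Kir2.1 must stay, express less or try A79W in the sensor's S1 helix. This largely protects rEstus-NI and rEstus2s but can slow the response slightly, so check the curve and kinetics in your backbone. Calibrate in cells whose channel expression matches the assay, even if you use 480/400 nm excitation ratios, which are also distorted.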